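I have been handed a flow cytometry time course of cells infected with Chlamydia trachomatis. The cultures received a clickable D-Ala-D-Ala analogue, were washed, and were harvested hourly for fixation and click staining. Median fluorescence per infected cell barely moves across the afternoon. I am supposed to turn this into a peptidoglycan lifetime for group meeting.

Most people would fit those medians and call the wall long-lived. But probe retained after washing can keep entering the wall, even against excess unlabeled D-Ala-D-Ala, so steady fluorescence can conceal rapid replacement.

I need to stop incorporation. After confirming that 125 µM MP265 prevents labeling, I will chase with it beside vehicle, harvesting at 0, 5, 15, 30, 45 and 60 minutes. In spare wells, I will remove it after an hour and harvest 30 and 60 minutes later. If fluorescence falls and then returns without fresh probe, relabeling was propping up my medians.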